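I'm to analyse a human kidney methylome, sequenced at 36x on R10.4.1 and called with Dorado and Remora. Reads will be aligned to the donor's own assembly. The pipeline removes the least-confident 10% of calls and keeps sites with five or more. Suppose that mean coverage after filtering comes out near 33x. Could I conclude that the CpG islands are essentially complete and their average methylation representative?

People would ask about CpGs missing through genetic differences from the reference, but using the donor's assembly takes care of that.

I'm more interested in judging a cutoff by how much survives overall. If a minority of real cases lacks what the cutoff demands, it can disappear while the total barely moves. Metabolite software can do this, detecting most compounds while its intensity filter removes the weak companion ions needed to establish their masses.

My 33x would be like that comforting list of compounds. The weak ions would be sites with plenty of reads but hardly any confident calls, probably because the caller hesitates there nearly every time. I could claim completeness with about 10% of island sites below five calls, where random thinning predicts under 1%. Since the casualties seem mostly unmethylated, I might overstate island methylation too.

So neither conclusion follows from mean coverage, and I need to count dropout by context, especially as the 10% figure has a slender basis. I'll retain total and passing calls, then tally sites that meet the minimum only before filtering, for islands, promoter classes and GC bins. I'll also flag survivors that lose more than 10% of their calls and repeat the analysis without them. Any bisulfite comparison will treat lost, flagged and unflagged sites separately.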